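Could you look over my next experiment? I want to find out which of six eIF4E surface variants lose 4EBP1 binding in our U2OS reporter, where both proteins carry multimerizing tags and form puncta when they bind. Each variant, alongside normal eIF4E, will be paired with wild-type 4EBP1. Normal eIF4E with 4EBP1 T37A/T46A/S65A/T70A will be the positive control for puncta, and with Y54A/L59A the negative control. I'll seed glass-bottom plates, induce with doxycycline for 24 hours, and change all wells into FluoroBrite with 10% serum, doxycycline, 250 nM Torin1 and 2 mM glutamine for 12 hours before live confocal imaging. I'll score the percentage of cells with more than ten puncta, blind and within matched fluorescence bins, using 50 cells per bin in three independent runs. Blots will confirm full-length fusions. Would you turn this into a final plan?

A variant could lack puncta for reasons other than lost binding, but your design covers the likely ones. Wild-type 4EBP1 releases eIF4E when phosphorylated, which could make every variant look defective in serum. Torin1 at 250 nM should prevent that, and normal eIF4E with wild-type 4EBP1 will show whether it did. If that pair stayed diffuse while the four-alanine control formed puncta, you would suspect incomplete inhibition.

Low expression could also remove puncta, particularly as Torin1 reduces translation. However, the proteins have 24 hours to accumulate first, and matched fluorescence bins compare cells with similar amounts. Your blots cover truncated fusions, while Y54A/L59A reveals puncta driven by the tags or treatment alone. A full-length variant might still be misfolded. That seems a modest risk for surface substitutions, and it would affect why binding was lost, whereas you are asking which variants lose it.

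Run it as written. Seed the six variants and normal eIF4E with wild-type 4EBP1, plus both control pairs, on glass-bottom plates. Induce for 24 hours, then change every well into FluoroBrite with 10% serum, doxycycline, 250 nM Torin1 and 2 mM glutamine for 12 hours. Image live at fixed settings and score, blind, the percentage of cells with more than ten puncta, using 50 cells per matched bin. Confirm full-length fusions by blot and complete three independent runs, treating each run as one replicate. Provided normal eIF4E with wild-type 4EBP1 stands clearly above the negative control, variants that consistently fall to the negative level have lost binding in this reporter, and those in between are partially impaired.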